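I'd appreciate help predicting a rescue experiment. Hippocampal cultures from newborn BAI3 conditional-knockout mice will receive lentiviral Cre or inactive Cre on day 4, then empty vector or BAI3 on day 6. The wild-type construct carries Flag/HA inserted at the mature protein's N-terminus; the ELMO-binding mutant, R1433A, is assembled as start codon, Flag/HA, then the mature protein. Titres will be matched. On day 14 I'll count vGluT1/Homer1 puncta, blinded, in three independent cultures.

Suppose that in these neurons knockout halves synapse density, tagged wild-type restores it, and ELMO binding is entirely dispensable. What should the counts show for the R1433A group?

Let's start with what differs between our two rescue constructs besides R1433A. The wild-type tag is inserted at the mature N-terminus, so it sits behind the signal peptide. The mutant runs start codon, tag, mature protein. As described, we have also deleted its signal peptide.

Could it manage without one? Some GPCRs use their first transmembrane helix to enter the ER membrane, but BAI3 has a very large, glycosylated, disulfide-rich ectodomain ahead of that helix. We would make that domain in the cytosol, where it is unlikely to fold or cross the membrane afterwards. Matching titres equalises delivery, but leaves this defect untouched.

We might also wonder whether R1433A itself misdirects the receptor from synapses. With ELMO binding dispensable, we have little reason to expect that from one tail substitution, and the missing signal peptide acts earlier anyway.

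So we should expect little or no rescue: counts near Cre plus empty vector, about half the inactive-Cre control, falsely suggesting that ELMO binding is required. Let's check the plasmid sequence, make R1433A directly in the tagged wild-type construct, and confirm comparable surface expression by live HA staining. That corrected mutant should restore synapse density like wild-type.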